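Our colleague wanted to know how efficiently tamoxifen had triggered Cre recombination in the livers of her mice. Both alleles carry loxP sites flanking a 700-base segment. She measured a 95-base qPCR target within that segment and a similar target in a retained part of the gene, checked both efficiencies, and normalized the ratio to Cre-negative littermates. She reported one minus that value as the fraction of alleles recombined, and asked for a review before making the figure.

Keep the assay and the calculation as they are. The thing to check in any measurement of this kind is whether the event of interest could occur while leaving the amplified sequence whole. If it could, a normal ratio would be weak reassurance.

That happens when DNA can break anywhere across several kilobases, as when HPV integrates. One small target then overlooks disruptions on either side of it. The remedy is to cover the entire vulnerable region with 1–2 kb products and judge each sample by the most depleted one.

Cre, by contrast, recombines at the loxP sites, and her target sits between them. Each excision therefore removes that target from the chromosome while sparing the reference. Longer or more numerous products would reveal no further recombined alleles, and they would be harder to amplify efficiently.

Her littermate controls establish the ratio for unrecombined DNA, and her efficiency checks support the quantification. She can go ahead and plot the recombined fraction for each animal, labelled as a value for whole liver.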